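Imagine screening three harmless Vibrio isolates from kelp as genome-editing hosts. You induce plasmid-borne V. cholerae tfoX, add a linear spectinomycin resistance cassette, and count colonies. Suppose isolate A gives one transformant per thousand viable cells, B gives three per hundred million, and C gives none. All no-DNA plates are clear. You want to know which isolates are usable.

**Which isolate should be retested with an added regulator?**
Retest B. Weak but detectable transformation may be limited by QstR, which is needed alongside TfoX, so this screen could reject a good host.

**How should it be retested?**
Induce tfoX and tfoX-qstR in independent cultures, with no-DNA controls and A as the positive control. Compare resistant colonies divided by viable cells.

**What should you do with each isolate?**
Use A with tfoX alone. Report C as below detection, without expecting qstR to rescue it. Adopt co-expression for B if the gain is large.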